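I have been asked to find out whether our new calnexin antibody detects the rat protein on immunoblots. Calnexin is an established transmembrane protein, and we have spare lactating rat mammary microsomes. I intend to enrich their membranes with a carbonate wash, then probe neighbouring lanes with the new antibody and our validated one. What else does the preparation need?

Carbonate leaves a little luminal β-casein in these organelles. If I were using retention to decide whether a protein binds membranes, I would switch to the pH 7.4 saponin buffer and verify cargo release. But calnexin's membrane anchor is already known, and my wash only enriches it. A trace of casein, running far below calnexin, cannot change whether the antibodies recognise matching bands. I will use 100 mM carbonate for 30 minutes on ice, pellet and wash the membranes, and run the blot.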